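When two substances give the same value in a measurement, both tend to be recorded as the expected one. A drug separating from solution may be called amorphous because one Raman band matches the melted drug. An unfamiliar crystal form can share that band, however, inflating the amorphous estimate. Whole spectra and a test for crystalline order distinguish them.

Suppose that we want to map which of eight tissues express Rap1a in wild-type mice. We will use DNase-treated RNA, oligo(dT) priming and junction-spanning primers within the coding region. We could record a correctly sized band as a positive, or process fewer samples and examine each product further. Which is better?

The first option identifies a product by one number, which pools everything sharing it. Length corresponds to the Raman band, and the unfamiliar crystal to a retrocopy, a spliced message reinserted into the genome. Mouse Rap1a has two. Their RNA would inflate apparent expression, possibly crediting the parent gene in a tissue where it is silent.

Take the second option. Transcribed retrocopies keep the primer sites and junctions, so even true Rap1a knockouts give full-sized products, and DNase cannot prevent this. Search the genome for intronless matches, align them, and select a restriction site unique to the parental amplicon. Run each tissue's product digested and undigested, with pure parental product as a digestion control. Score Rap1a as expressed where the diagnostic fragments appear.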